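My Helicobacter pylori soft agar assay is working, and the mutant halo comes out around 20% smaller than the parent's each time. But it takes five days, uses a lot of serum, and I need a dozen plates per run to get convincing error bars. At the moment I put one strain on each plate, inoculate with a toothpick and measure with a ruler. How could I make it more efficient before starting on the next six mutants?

Put the parent and mutants on the same plate and analyse each mutant relative to its own plate's parent. Much of your scatter probably comes from differences between plates, so pairing should cut both the replicates and the serum.

- Use four evenly spaced spots per 90 mm plate, if your halos stay under about 25 mm. The parent plus three mutants covers all six on two plates, so duplicates on three separate days total twelve plates.
- Replace the toothpick with 1 to 2 µL of culture matched for OD and growth stage, stabbed to a consistent depth. Rotate positions between plates.
- Pour a measured 25 mL from one batch on a level surface, since depth and moisture affect spread.
- Photograph plates against a dark background with a scale, and measure in ImageJ. Treat independent cultures as your replicates, averaging the duplicate plates.

Try this once with your existing mutant, imaging on days three, four and five, and adopt the earliest day that clearly shows the 20% difference. If halos crowd each other, use fewer spots or larger plates.

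I'd keep the serum concentration as it is, because changing it can alter both growth and spread. Save extra replicates and growth curves for mutants that look different.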